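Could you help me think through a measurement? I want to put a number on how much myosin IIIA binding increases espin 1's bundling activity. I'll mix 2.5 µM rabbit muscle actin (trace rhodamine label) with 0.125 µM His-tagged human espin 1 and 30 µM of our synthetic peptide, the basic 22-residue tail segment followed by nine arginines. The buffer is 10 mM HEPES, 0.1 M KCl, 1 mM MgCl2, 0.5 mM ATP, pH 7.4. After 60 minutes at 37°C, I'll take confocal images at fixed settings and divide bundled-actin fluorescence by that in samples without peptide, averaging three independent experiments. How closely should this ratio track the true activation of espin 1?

Let's follow the actin. It polymerises into negatively charged filaments, and we score whatever gathers into bundles, regardless of what holds them together. Now we add a peptide carrying nine arginines plus a basic tail, at twelve times the actin concentration and 240 times the espin. Espin can bind at most about 0.4% of it, leaving roughly 300 µM or more of positive charge against a few tens of micromolar net negative charge on actin.

Polycations like this bundle actin directly. Our KCl and ATP will weaken that effect, but we shouldn't expect them to abolish it at this dose. The denominator lacks peptide, so all that extra bundling gets credited to espin.

At imaging, large bundles may settle or saturate the detector while thin ones go uncounted. The finite actin pool also caps the numerator, so we can't assume a constant correction.

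We should therefore expect the ratio to track activation poorly, most likely overstating it, and it could rise with no activation at all. We need peptide plus actin without espin, and a charge-matched scrambled peptide with and without espin. Ideally we drop the arginines, titrate to a dose that doesn't bundle alone, and quantify by low-speed sedimentation, since simple subtraction assumes the effects add.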